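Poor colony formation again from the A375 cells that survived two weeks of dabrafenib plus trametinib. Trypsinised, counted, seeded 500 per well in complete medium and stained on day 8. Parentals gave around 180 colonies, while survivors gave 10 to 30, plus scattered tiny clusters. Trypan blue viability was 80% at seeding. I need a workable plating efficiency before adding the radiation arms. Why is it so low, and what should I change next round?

Those tiny clusters suggest that your survivors are leaving arrest slowly and haven't reached 50 cells by day 8. Some may also be senescent or die after replating, which trypan blue won't predict. Check attachment at 24 hours and follow marked clusters: expansion means delay, while large, flat, static cells suggest senescence.

Next round, seed 500, 1,500 and 5,000 survivors per well and stain on days 12 to 16, fixing parentals at comparable colony size. Compare immediate seeding with 48 to 72 hours of drug-free recovery, keeping trypsinisation brief. Longer holidays risk losing tolerance. If growth stays poor, try 30 to 50% filtered conditioned medium. Should that fail, check whether phospho-ERK has returned after washout, since trametinib dissociates slowly and MEK may still be inhibited.

A reproducible 5% efficiency is workable, since 2,000 cells gives 100 colonies. Increase seeding with radiation dose and normalise each population to its own unirradiated control.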